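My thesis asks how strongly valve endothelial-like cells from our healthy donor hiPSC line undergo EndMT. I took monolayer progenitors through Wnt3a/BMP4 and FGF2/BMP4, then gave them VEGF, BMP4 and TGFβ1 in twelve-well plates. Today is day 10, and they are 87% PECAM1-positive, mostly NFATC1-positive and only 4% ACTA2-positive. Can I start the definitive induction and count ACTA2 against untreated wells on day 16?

That 4% cannot qualify this batch. With BMP4 and TGFβ1 in their history, untreated cells may also be mesenchymal by day 16, masking induction. Unless you have demonstrated stability, rederive using just 100 ng/mL VEGF in E6 from days 4 to 10. Hold controls in that medium, and induce by swapping VEGF for 100 ng/mL FGF2 plus 50 ng/mL TGFβ1.

Drift and its timing are inconsistent across labs, so test your donor line. Its day-16 controls should match day-10 cells in PECAM1, nuclear NFATC1 and shape, without markedly higher mesenchymal transcripts.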